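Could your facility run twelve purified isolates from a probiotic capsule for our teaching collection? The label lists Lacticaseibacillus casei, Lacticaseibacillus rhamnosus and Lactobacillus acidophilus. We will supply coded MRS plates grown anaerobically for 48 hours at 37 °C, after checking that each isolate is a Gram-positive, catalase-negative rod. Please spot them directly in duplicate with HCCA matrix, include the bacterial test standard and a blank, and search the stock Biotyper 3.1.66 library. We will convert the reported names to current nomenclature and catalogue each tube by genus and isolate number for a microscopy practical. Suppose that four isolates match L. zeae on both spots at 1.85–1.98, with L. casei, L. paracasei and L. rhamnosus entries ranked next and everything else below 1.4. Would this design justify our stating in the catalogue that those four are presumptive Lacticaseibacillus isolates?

Scores of 1.85–1.98 fall within the conventional Biotyper range for a probable genus, below the 2.0 usually required for a species. Direct spotting can depress scores because thick Gram-positive walls release proteins poorly. Extraction might raise them, but the catalogue makes no species claim that would need the improvement. The test standard and blank address calibration and reagent contamination, while agreement between duplicates makes a stray bad spot unlikely.

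The age of the nomenclature deserves more attention. An older library uses Lactobacillus in its former, very broad sense, so a genus-level score does not automatically support one of the narrower genera into which it was divided. The ranking must supply that support. Here L. zeae, L. casei, L. paracasei and L. rhamnosus all belong to Lacticaseibacillus, and every other entry trails the best match by more than 0.45. Shuffling the leading matches would leave the genus unchanged. L. acidophilus, the one labeled organism that remains in Lactobacillus, is not a close competitor.

Does the absence of L. zeae from the label suggest contamination? L. zeae and L. casei are close relatives with similar protein spectra and a tangled naming history, so a strain sold as one can readily match a reference filed as the other. The result establishes neither contamination nor mislabeling. An organism missing from the library remains conceivable, but it would have to resemble this group specifically while belonging outside it. That is unlikely for a Gram-positive, catalase-negative rod grown on MRS from a capsule declaring two members of the genus.

Culture conditions and colony picking may favor some of the capsule's organisms over others. That would matter for a statement about the product's composition, but each catalogue entry describes only the purified isolate in its tube.

The design justifies the statement with high confidence, and sequencing would add expense without benefiting a microscopy practical. The work should proceed as proposed, with those four catalogued as presumptive Lacticaseibacillus isolates.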